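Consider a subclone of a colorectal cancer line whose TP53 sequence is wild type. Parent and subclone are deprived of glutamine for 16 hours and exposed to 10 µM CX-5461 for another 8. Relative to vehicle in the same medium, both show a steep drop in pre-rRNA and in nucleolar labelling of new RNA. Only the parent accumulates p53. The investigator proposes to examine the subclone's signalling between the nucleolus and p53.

A fall in pre-rRNA lies upstream of the p53 response, so it shows whether the drug has delivered the stimulus. This matters during glutamine deprivation, when 1 µM CX-5461 can leave pre-rRNA untouched and an inadequate dose can pass for a signalling defect. Here, however, the subclone's pre-rRNA has fallen in the deprived medium itself, and labelling confirms reduced synthesis. The dose is effective, and the downstream investigation should proceed.

Begin by treating both lines with an MDM2 inhibitor in the same medium. If the subclone still cannot accumulate p53, examine p53 transcript levels, synthesis and turnover. If it responds, turn to the steps that normally inhibit MDM2. Measure production of uL5 and uL18, and use co-immunoprecipitation to compare their binding to MDM2 after CX-5461 treatment.

Finally, identify which signal the parent is using. The drug also affects topoisomerase II, so measure γH2AX and knock down uL5 or uL18 in the parent before attributing the difference to ribosomal protein signalling. Further dose escalation is unnecessary.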